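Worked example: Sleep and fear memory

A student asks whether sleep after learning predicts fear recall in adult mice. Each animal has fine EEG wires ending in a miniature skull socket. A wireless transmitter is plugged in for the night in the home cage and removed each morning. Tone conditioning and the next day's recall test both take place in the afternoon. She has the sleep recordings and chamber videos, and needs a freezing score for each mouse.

Score these videos in the ordinary way, with a motion threshold calibrated against a human observer. Have someone who has not seen the sleep data mark freezing in clips from several animals, covering both baseline and tones. Define freezing as the absence of all movement except breathing for a fixed minimum, such as one second. Adjust the threshold to match those marks, verify it on fresh clips, and apply it to every video. Percent freezing is 100 times the seconds frozen divided by the seconds observed. Check that it is low before the first tone and higher during tones.

More preparation is needed when a mouse wears a transmitter and battery during the test itself. The load can lead it to lean the equipment on the floor or wall, in a posture where rest and freezing look identical to people and software. Such experiments call for a hardware pilot, and sometimes lighter equipment or separate animals for behavior.

Here the transmitter comes off hours before testing, leaving only a tiny socket. There is no load to prop, so the student can go on to relate her scores to sleep.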